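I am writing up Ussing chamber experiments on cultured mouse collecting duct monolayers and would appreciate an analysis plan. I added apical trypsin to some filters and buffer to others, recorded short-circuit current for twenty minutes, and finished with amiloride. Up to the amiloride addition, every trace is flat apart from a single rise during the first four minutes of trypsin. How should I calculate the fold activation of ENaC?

Divide each filter's amiloride-sensitive current on the plateau by its amiloride-sensitive current before the addition. To do that, average a minute of baseline, a minute of plateau, and a stretch of fully blocked current. Then calculate fold activation = (plateau − blocked)/(baseline − blocked).

The choice of reading time becomes a problem when the response fades or the underlying current drifts. Both can happen in whole-cell recordings from microdissected tubules, where trypsin responses turn downward after roughly 3–5 minutes and early collecting duct currents grow by themselves. Such recordings call for repeated amiloride cycles, one early reading time, and subtraction of the mean ratio in mock-treated cells.

Your traces are flat except for the response itself. Any window on the plateau will therefore give essentially the same answer, and the buffer filters leave no drift to correct. Go ahead with the simple ratios, summarize them across independent cultures, and show the buffer controls and absolute currents alongside. Describe the outcome as trypsin-activatable current, since it does not tell you what fraction of channels was uncleaved.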